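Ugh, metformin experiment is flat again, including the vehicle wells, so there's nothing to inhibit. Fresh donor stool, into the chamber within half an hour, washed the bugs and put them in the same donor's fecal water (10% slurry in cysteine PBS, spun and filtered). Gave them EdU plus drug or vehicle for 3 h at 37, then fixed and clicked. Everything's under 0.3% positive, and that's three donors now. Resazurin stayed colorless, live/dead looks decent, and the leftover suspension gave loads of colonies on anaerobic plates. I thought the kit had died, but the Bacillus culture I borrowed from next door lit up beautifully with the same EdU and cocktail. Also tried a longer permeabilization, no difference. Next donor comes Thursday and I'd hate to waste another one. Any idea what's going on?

My bet is that your bugs are alive but not replicating in fecal water alone, so mix it 1:1 with reduced BHI broth containing hemin. Washing removes their food, and a 10% extract of stool, which is already largely spent, probably puts too little back. Colonies and live/dead staining show viability, but EdU needs DNA synthesis during those three hours.

The runner-up is thymidine in the fecal water competing with EdU. Less likely, stool material or leftover cysteine is tying up the copper, which a clean Bacillus culture wouldn't reveal. You can test that before Thursday by mixing labeled Bacillus into leftover fixed sample and clicking them together. If they dim, wash more and use fewer cells per reaction.

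The 1:1 ratio comes from mouse feces, so on Thursday compare fecal water with 0, 25, 50, 75 and 100% BHI. Also try 0.2% glucose and 0.1% peptone in fecal water and in buffered salts, all pre-reduced. Use roughly 1% stool and 20 µM EdU, sample at three and six hours, and include no-EdU controls and starting and final counts. If feeding restores labeling, use the least broth that labels about as well as pure broth. If the fed tubes grow but those with fecal water stay dark, it's likely competition, so drop the fecal water. If counts rise and nothing labels, use growth by cell counts as your readout.

Run metformin and vehicle in the fed conditions too, so the donor can still give you data. You'll be measuring the drug's effect on replication potential in that medium, which may differ from its effect in the gut. Freeze spare slurry anaerobically in 15% glycerol for further troubleshooting.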